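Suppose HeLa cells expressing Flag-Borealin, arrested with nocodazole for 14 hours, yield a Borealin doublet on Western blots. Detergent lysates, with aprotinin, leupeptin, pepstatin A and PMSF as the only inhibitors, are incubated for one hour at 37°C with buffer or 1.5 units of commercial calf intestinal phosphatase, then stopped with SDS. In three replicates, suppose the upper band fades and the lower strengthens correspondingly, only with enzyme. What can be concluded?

Your key observation is that signal moves from the upper band into the existing lower one, and only when enzyme is added. It is worth asking whether a protease in the phosphatase preparation could do that. It would have to escape your inhibitors, remove just enough protein to land on the lower band, and leave that band otherwise intact. PMSF decays over tens of minutes in warm buffer and you have no metalloprotease inhibitor, so protection is incomplete, but the other three inhibitors should last the hour. Proteolysis would more likely give new fragments or a loss of Flag signal than this tidy conversion.

The amounts also favour dephosphorylation. Assuming roughly 50 µg of lysate, you have about a nanomole of protein, with protein-bound phosphate and nucleotides together amounting to a few nanomoles, and Borealin a tiny fraction of that. By the usual definition, 1.5 units turns over about 90 µmol of model substrate in an hour. Even if protein substrates, suboptimal pH and inhibition by released phosphate slow it a thousandfold, that leaves roughly 90 nmol of capacity. The intended activity is ample, whereas any protease would be a trace contaminant.

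With no phosphatase inhibitors, the lysate's own phosphatases could also have erased the shift during an hour at 37°C. Your buffer control answers that: the upper band survives, so they are too slow in this diluted lysate to explain the change.

You can conclude that the upper band is a phosphorylated form of Flag-Borealin in nocodazole-arrested cells, and that phosphorylation causes its slower migration. Blocking the conversion with phosphate or vanadate would be a useful confirmation, but the reading is sound as it stands. It does not identify the sites or kinase, or show that the lower band carries no phosphate.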